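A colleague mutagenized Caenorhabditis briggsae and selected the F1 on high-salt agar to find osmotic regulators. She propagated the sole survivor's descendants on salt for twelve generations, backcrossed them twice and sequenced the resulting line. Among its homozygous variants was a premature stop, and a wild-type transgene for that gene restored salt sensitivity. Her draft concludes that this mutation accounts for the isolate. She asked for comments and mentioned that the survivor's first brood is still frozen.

Sequencing a selfed line shows what survived propagation, which can be less than what saved its founder. An F1 can pass selection because it is heterozygous for two recessive loss-of-function mutations in one complex or pathway. If either is sufficient when homozygous, continued selection can fix it and allow the other to disappear.

That loss is especially likely when the partner's homozygotes leave no offspring. Unless selection or linkage holds it, its carriers number 2/(2^n + 1) of fertile worms after n selfings, well under 1% after twelve. Backcrossing offers further chances to lose it, and a homozygous filter would discard it even if it remained. The rescue therefore explains today's true-breeding line while leaving the original survivor unexplained.

The essential revision is to sequence that frozen brood with the parental strain and keep heterozygous calls. She should archive its DNA, accept allele fractions well below 0.5, and list missense, nonsense, splice and frameshift variants of either zygosity, including those in essential genes. Variants missing from the backcrossed line remain eligible.

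She should then narrow the list by mapping and knock down every candidate on salt, without stopping at her current gene. Because C. briggsae responds poorly to feeding RNAi, she should inject wild-type animals. A failed knockdown cannot eliminate a gene.

She also needs to recreate the stop in a clean strain and test heterozygotes and homozygotes. If heterozygotes survive as the founder did, her conclusion stands. If they fail, she should compare double heterozygotes against each single at the original salt concentration, counting enough animals to detect rare, sickly survivors. Survival confined to the double supports nonallelic noncomplementation. Any lethal or sterile partner needs a balancer and a genotype check after thawing.

Direct evidence for partner loss is slight, and true dominance remains possible. Until these tests are done, the draft should claim only to explain the established line.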